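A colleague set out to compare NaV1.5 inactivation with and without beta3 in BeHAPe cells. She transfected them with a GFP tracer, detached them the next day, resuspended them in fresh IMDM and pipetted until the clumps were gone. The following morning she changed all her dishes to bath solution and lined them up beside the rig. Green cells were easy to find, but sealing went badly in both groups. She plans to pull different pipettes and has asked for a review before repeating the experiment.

Change the cell preparation before changing the glass. Her routine suits HEK293 cells, but fresh medium and pipetting shear both raise membrane blebs on BeHAPe cells, and these can make sealing impossible. Trouble in the beta3 group fits this explanation, because restoring beta subunits does not stop the blebbing. A close look at the membranes will check it.

The repeat needs more than a week's notice. She should hold a confluent culture in IMDM with 10% serum for an extra week, then collect its medium, filter it at 0.22 µm and keep it at 4°C. This conditioned medium replaces fresh medium for washing, resuspension and plating.

On the day before recording, she should detach with Versene and immediately put the suspension through 10 µm nylon mesh, pipetting as little as possible. She should seed thinly and move dishes into bath singly, since the cells stay in good shape there for only about half an hour.

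Expect partial relief. The evidence is qualitative, and it is clearest for the medium and the reduced shear.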